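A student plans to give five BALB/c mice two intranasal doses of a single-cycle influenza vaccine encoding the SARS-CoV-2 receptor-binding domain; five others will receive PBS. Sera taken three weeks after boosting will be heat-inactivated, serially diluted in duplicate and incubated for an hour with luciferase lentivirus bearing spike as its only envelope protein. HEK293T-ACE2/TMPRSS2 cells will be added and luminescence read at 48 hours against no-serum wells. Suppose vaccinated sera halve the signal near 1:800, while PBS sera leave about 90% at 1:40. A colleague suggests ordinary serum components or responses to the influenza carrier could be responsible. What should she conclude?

I'll start with ordinary serum components, since mouse serum can suppress lentiviral infection or affect cells at high concentrations. Here complement has been heat-inactivated, and the PBS sera directly measure what remains: about 10% inhibition at 1:40. The vaccinated sera give 50% inhibition with twenty times less serum. Background activity would have to be well over twenty times stronger in those animals, and I wouldn't expect vaccination-related inflammation or interferon to do that three weeks after the boost.

The carrier deserves separate thought, because PBS mice don't control for it. The vaccinated mice will certainly have influenza antibodies, but what would those bind in this assay? The particles carry spike as their only viral envelope protein, with no haemagglutinin or neuraminidase, and the target cells express neither. Entry depends on spike engaging ACE2. Influenza-specific T cells aren't present in serum. Antibodies to producer-cell material in the vaccine are conceivable, but they would need to cross-react with the particles or cells and block entry at 1:800, which is a stretch after two intranasal doses.

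Against those weak explanations I have a direct one. The vaccine encodes the very domain that spike uses to bind ACE2, and antibodies to that domain readily neutralize at this sort of dilution. An empty-carrier group or a VSV-G pseudotype would document specificity formally, but I don't need either to choose the likely reading.

She should conclude that vaccination induced serum antibodies that neutralize spike-mediated entry, almost certainly by recognizing the receptor-binding domain, with a 50% pseudovirus titre of about 1:800, compared with below 1:40 in the controls. The colleague's alternatives don't plausibly account for that gap. The result applies to the spike variant tested, and protection of the mice would be a separate question.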